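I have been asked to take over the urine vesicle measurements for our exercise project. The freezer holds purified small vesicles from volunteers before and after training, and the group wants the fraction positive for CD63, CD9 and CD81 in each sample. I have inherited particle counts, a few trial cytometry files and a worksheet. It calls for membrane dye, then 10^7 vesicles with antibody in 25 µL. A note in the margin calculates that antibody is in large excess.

The fraction of vesicles that scores positive can depend on staining volume and vesicle input even when antibody looks plentiful. That margin note therefore settles little. With this many vesicles, 25 µL could leave my CD63 figure near a quarter of its value in 100 µL. CD9 and CD81 might not move at all, so I cannot use them as reassurance. Nor can I count on doubling the antibody concentration.

I will pool some spare material and treat each antibody as its own problem. I need both volumes, inputs from 2.5 × 10^6 to 10^7, and doses from 2.5 to 20 µg/mL, each with its isotype. I will compare percentages, because intensity could conceal the difference. The least costly condition wins, provided that raising volume, raising dose and lowering input each gain nothing.

If CD63 proves expensive, I can try 2.5 × 10^6 vesicles in 25 µL and check it against the full-size reaction. Urine vesicles may differ from the melanoma vesicles behind this advice, so the pool comes before any volunteer samples.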